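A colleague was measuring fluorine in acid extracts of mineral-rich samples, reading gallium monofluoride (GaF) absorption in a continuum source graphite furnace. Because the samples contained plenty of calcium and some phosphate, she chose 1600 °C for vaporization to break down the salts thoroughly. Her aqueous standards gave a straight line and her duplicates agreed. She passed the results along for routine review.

The run should be repeated cooler. With excess gallium and modifiers, GaF already forms efficiently at 1200–1300 °C. Calcium that is harmless there can remove about a fifth of the signal at 1600 °C, probably by forming CaF, while phosphate's overlapping spectrum increasingly inflates readings. Clean standards and matching duplicates reveal neither error. She should scan standards and extracts from 1000 to 1600 °C and work just above the signal maximum, usually at 1300 °C. The effect sizes rest on limited evidence, so she should also check fluoride recovery with and without each interferent.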